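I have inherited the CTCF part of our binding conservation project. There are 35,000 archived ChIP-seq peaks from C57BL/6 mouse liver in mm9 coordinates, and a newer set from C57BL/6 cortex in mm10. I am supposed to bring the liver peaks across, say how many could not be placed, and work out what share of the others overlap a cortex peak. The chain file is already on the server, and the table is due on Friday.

Do I need anything beyond liftOver here? Its failures become misleading between species as distant as human and mouse. With that much divergence, alignment pipelines recover different subsets of the orthologous sequence, and I would want an independent multispecies alignment to fail too before calling a peak non-alignable.

But mm9 and mm10 are two assemblies of the mouse genome. The sequence under nearly every peak is unchanged, so there is no evolutionary divergence for the chains to struggle with. Ordinary conversion is the right tool.

I'll run liftOver with the mm9-to-mm10 chain and the default minMatch of 0.95. I expect very few failures, mostly where the assembly was revised. If I get many, I'll check the chain direction, chromosome names and original build. Then I'll intersect the converted intervals with the cortex peaks, counting each liver peak once, and divide by the number converted. The leftovers get their own row, labeled "not converted to mm10," with no biological interpretation attached.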